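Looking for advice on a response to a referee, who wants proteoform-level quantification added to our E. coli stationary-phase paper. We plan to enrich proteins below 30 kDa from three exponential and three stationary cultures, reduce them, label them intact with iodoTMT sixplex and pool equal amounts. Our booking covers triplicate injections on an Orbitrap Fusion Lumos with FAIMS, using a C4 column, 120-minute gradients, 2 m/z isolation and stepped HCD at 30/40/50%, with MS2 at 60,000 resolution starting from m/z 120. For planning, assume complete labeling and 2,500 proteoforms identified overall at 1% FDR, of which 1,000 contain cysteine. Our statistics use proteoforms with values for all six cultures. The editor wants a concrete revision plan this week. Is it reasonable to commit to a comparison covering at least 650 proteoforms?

Your 650 has to come from the 1,000 cysteine-containing proteoforms, since the others carry no tag, so you need six usable channels for 65% of them. Labeling is assumed complete, and losses during enrichment, on the column or in FAIMS are already reflected in the identification count. Pooling also helps, because one good spectrum supplies all six values.

At isolation, a 2 m/z window can admit neighboring species, but that mainly compresses ratios and doesn't empty channels. Proteoforms confined to one growth phase could leave three channels blank, which will probably cost you some, though nothing here suggests a third. Detection looks fine too, since starting at m/z 120 captures reporters at 126 to 131 and 60,000 resolution easily separates them.

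What I can't dismiss is what the ion becomes in the collision cell. A small E. coli protein often has just one or two cysteines, so it carries few tags among a great many cleavable backbone bonds. It can break into excellent sequence ions with the tag still attached, giving you an identification and little reporter signal. Stepping through 30/40/50% is a sensible compromise for amine-directed TMT, where every lysine offers a reporter, but sparsely tagged proteins may need considerably more energy. Whatever is released is then divided among six channels, and your statistics depend on the weakest. Triplicate injections offer more chances, but repeat the same energy limitation.

So the fraction you can quantify is the very thing your planning numbers leave open. You might reach 650, but I'm fairly confident you can't justify promising it with this method.

Promise the editor a proteoform-level comparison of cysteine-containing proteins without a minimum count. Pair each identification scan with a separate high-energy reporter scan, taking about 80% as an assumed starting value, and count complete six-channel proteoforms in one pilot injection before using the rest of the booking.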